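A short RNA sequence that performs just like a published neutral insert is easily written off as having no effect on splicing. Yet the neutral insert can carry an overlooked motif that suppresses a splice site, so both may be suppressors. Matching a reference shows inactivity only if the reference is itself inactive.

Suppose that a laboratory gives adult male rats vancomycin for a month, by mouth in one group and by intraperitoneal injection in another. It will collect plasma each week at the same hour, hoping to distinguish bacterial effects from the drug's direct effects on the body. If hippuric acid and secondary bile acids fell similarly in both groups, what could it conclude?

It would be tempting to dismiss the bacteria, since injection supposedly bypasses them. But the injection has been trusted just as the insert was, and agreement could mean that both groups have disturbed gut microbes. The bacterial contribution would remain unresolved.

Repeated intraperitoneal vancomycin does lower these metabolites in rats. Being poorly absorbed and mainly excreted in urine does not keep a drug out of the intestine, which it may reach in bile.

The laboratory should compare each route with its own vehicle and measure faecal drug and bacterial composition in both. Hippuric acid is weak evidence alone, because it falls across antibiotics and routes and also depends on host metabolism and the kidneys. A rise in taurine-conjugated primary bile acids would indicate gut exposure more selectively, although finding none would not clear the injection.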